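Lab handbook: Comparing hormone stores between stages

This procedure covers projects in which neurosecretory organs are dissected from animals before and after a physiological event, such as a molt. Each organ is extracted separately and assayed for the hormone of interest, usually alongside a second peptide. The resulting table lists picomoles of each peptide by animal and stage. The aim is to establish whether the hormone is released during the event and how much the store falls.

1. Double-label whole mounts first, because a recovery control must share the target's location. In crab pericardial organs, ecdysis-triggering hormone clusters on easily lost bars. Missing them can mimic about 95% depletion while the widespread peptide CCAP stays steady.

2. Score the hormone-rich regions before extraction, since homogenizing destroys the evidence. Exclude on anatomy alone and list exclusions by stage, because stage-dependent damage resembles secretion.

3. Assay complete and deliberately trimmed organs from one stage. If trimming reproduces your decline, unscored samples cannot demonstrate depletion.

4. Calculate 1 − (after / before) only from intact organs closely bracketing the event, specifying per organ or per pair. Stain others to distinguish emptied terminals from missing ones.

5. Measure finely staged hemolymph to test release directly. Confirm HPLC co-elution with synthetic peptide, because nonspecific material inflates titers.

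6. Multiply concentration in nM by hemolymph volume in ml to obtain circulating pmol. This ignores clearance and only checks that stores could supply the peak.

7. If completeness is unknown, report recovered amounts without a percentage, and explain that tissue loss could account for the difference.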